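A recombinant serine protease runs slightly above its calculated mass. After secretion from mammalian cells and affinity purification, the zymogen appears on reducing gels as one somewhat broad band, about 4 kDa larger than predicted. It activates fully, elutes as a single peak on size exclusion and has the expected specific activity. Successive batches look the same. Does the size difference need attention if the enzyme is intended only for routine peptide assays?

No. An extra 4 kDa and a somewhat broad band are typical of glycosylation on a protein secreted from mammalian cells, and would fit one or two N-linked glycans. Full activation, a single size exclusion peak and consistent specific activity show that the enzyme is fit for peptide assays.

Use it as it is. When calculating molarity from absorbance at 280 nm, use the sequence-based extinction coefficient, including any tag, rather than relying on the apparent gel mass.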